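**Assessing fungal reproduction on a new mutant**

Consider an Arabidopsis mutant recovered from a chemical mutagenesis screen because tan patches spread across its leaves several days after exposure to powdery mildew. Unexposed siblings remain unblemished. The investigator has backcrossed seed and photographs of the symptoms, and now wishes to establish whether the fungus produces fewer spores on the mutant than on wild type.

Most investigators would first scatter a few spores and count conidiophores per colony at five days. This can give a false negative, because the fungus needs living tissue and light inoculation can postpone necrosis beyond harvest.

Instead, give both genotypes about 100 conidia/mm² and stain with trypan blue at seven days, confirming that lesions formed well beforehand. Count mature conidiophores in random fields, necrotic and empty ones included. Since colonies overlap, divide by the total field area. Retain a sparse inoculation to test early growth, and treat these settings as starting points.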